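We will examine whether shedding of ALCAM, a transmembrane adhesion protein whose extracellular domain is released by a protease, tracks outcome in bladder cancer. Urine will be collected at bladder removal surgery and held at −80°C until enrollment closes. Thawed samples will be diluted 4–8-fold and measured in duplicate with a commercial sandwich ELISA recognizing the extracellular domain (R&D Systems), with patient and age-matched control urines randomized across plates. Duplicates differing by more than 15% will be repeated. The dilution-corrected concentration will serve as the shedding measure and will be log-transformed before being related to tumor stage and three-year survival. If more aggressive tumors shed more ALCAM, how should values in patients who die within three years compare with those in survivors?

I first want to know whether more shedding means more signal. Cleavage releases the extracellular domain into the urine bathing the tumor, and that is the part the ELISA recognizes, so it should. Full-length ALCAM on cells or debris could also register, but reversing the trend would require survivors to release substantially more of it, which seems unlikely. I'd spin the urine before freezing to limit that contribution.

My larger concern is water. Correcting for the assay dilution doesn't correct for urine output, which can vary severalfold with fasting and surgical fluids. To cancel a doubling of shedding, though, urine from patients who die would have to be systematically twice as dilute. Obstruction might impair concentration in some, but I'd mainly expect extra scatter. Collecting before fluid loading and checking against urinary creatinine would help.

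I therefore expect patients who die within three years to have higher urinary ALCAM on average, seen as a higher mean log concentration, with considerable overlap with survivors. Since the concentration reflects the amount of tumor as well as shedding per cell, the difference may shrink after adjustment for stage.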